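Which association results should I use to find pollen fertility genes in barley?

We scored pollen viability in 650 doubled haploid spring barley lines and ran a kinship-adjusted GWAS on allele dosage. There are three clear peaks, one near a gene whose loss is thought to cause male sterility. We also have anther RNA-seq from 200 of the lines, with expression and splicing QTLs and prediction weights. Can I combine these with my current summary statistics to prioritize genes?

An allele can alter expression or splicing in proportion to its copy number yet harm fertility only in homozygotes. In populations with many unaffected heterozygotes, an additive GWAS dilutes that signal, and it can pay to give recessive statistics to S-PrediXcan and colocalization despite their dosage-based molecular inputs.

Your lines are doubled haploids, though, so they have no heterozygotes. With only two genotype classes, additive and recessive codings compare exactly the same plants and give the same P values. Your current statistics are the right input, whatever the dominance of the alleles.

Match the effect alleles to your weights, then run S-PrediXcan on the complete summary statistics, using linkage disequilibrium estimated from your own panel. Analyze both expression and splicing, with separate Bonferroni thresholds for genes and intron clusters. Next, run coloc.abf in windows wide enough to cover the linkage disequilibrium around each peak, and retain significant genes with PP.H4 above 0.8. Finally, condition on the best colocalized variant to see whether the peak vanishes, and plot viability and the RNA phenotype by genotype to establish direction.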